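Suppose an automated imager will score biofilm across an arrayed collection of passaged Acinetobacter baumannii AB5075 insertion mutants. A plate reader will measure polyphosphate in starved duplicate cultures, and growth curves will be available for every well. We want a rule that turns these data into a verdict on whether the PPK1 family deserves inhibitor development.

Each well tests one disruption while the other copy remains. The reader measures starvation product, and the imager measures a behavior under different conditions. Neither signal therefore has to predict the other. Indeed, in passaged AB5075, ppk1B disruption lowers only the polyphosphate signal, while ppk1A disruption clearly lowers only biofilm. Laboratories differ on this, so verify it in your collection.

It follows that every paralog needs both measurements against a phase- and passage-matched parent. Insertions can affect neighboring genes, so try complementation before naming a target. Keep the family if any mutant loses biofilm, and reject it only if biofilm survives losing all copies.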